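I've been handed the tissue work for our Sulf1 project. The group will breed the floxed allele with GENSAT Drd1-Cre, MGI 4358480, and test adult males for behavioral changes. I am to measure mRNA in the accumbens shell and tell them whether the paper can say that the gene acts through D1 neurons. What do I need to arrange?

I should score D1 and D2 cells blind against both Cre-negative and germline-null tissue. That means three mice per genotype, one staining run for the deleted exons, Drd1 and Drd2, and dot counts alongside thresholds drawn from clearly separated references. Checking D1 alone won't do, because this cross takes most shell D2 cells below threshold too.

Why it does so is an open question. Early Cre activity could remove the gene from future D2 cells, or those cells could be quieting an intact gene in response to D1 loss. My staining can't distinguish these. For that I'd quantify excision in sorted D2-only cells, expecting slight D1 contamination, and check tails for germline deletion.

The cause matters for a redesign. Extensive D2 excision with no germline deletion would send me to adult-only D1 deletion, as an attempt needing fresh validation. Mostly intact DNA would mean that different timing might achieve nothing.

For this paper, my rule is the same either way. If both populations lose signal, I'll tell the group to withhold the D1-only claim.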